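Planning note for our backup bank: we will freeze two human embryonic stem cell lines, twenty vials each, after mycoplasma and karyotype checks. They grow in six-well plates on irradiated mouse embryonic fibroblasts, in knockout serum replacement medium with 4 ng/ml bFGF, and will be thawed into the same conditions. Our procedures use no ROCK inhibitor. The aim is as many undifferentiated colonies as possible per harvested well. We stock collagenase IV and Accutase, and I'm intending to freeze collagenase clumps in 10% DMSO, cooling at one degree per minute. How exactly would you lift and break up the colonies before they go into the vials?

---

The choice turns on what survives thawing. Accutase gives an even suspension and good cryoprotectant access, but it readily reduces colonies to single cells, which survive poorly without ROCK inhibition. Nothing you describe suggests these lines are adapted to single cell passage. Collagenase preserves their contacts and suits feeder cultures, and thawing into familiar conditions avoids an adaptation problem.

That leaves fragment size. Very large pieces give fewer colonies per well and tend to differentiate, while tiny ones often fail after losing cells during freezing. I am fairly confident that your collagenase plan is the right one, with pieces slightly larger than you use for routine passage.

I would take healthy colonies before they merge, remove differentiated patches, rinse, and add 1 ml per well of collagenase IV at 1 mg/ml. Incubate at 37 °C for about five to ten minutes, extending until the edges begin to curl. Aspirate the enzyme, rinse gently, add medium, and scrape the colonies off with a glass pipette or cell scraper. Pool them and pipette slowly two or three times with a 5 ml pipette, stopping at fragments of roughly a few hundred cells. Any irradiated feeders carried along are harmless.

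Spin at about 200 g for a few minutes and loosen the pellet by flicking. Resuspend gently in cold medium, then add an equal volume of cold double strength freezing medium dropwise to reach 10% DMSO. These transfers also break clumps, so keep using a wide bore pipette, mixing just enough to distribute about one well into each vial. Then cool promptly at one degree per minute as you intended, and move the vials to liquid nitrogen the next day.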